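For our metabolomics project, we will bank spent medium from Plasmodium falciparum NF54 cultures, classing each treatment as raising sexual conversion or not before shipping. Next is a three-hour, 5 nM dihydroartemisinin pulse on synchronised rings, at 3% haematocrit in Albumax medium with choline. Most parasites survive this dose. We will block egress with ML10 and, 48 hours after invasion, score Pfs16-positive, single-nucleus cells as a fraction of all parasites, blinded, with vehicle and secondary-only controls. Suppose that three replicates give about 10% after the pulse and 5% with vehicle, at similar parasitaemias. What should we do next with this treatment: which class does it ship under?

A doubling in three blinded replicates looks like induction, but the label will follow this medium through every later analysis, so we should ask what else could take us from 5% to 10%. Selective killing is one candidate. To double the fraction that way, we would have to lose about half of all parasites while sparing the sexual ones. With most surviving and parasitaemias similar, that cannot explain much of the gap.

Could the medium be responsible? Choline suppresses conversion, but both arms have it, just as both have ML10. Our secondary-only controls should expose pigment fluorescence or stray secondary binding. Blocking egress does limit us to gametocytes arising in the treated cycle, so a real increase would mean that rings switched fate without reinvading. That route exists, although it is usually minor, and we would be asking a lot of it.

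The harder question is what we are counting. A single nucleus at 48 hours helps identify a gametocyte because healthy asexual parasites have become schizonts by then. Dihydroartemisinin delays or arrests rings, including those that survive, so treated asexual cells can remain mononucleate while still contributing to parasitaemia. Identity then rests on Pfs16 alone, an early marker whose expression in a stressed cell need not mean sexual development. If just one parasite in twenty stalled and stained, we would get our entire effect. Vehicle cultures lack that stress, secondary-only slides cannot test it, and blinded replicates would faithfully reproduce it. We don't know that this happens, but the risk is too large for us to trust either label.

We will freeze the medium and hold it unclassified. We will repeat the pulse and vehicle without ML10, use heparin to prevent reinvasion, and count morphologically clear stage II to III gametocytes around days five to six, relative to starting ring numbers. The treatment ships as raising conversion only if the excess appears in that count.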